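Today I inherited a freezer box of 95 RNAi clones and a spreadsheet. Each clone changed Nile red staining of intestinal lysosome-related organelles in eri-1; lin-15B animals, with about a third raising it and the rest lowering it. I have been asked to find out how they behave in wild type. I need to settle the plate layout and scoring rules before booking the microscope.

My first instinct is to score whether each effect survives in its original direction. But that treats the screening strain as wild type with the volume turned up. It also silences genes in normally resistant neurons, and severe depletion can act differently from partial depletion. I should expect plenty of shrinkage and a few sign changes, perhaps large ones, which a one-sided test would file as failures.

So both strains go on the same run, at the same stage, with empty vector, pgp-2 and glo-3. The last two should dim both strains. I'll compute log2(clone/empty vector) within each strain and plot wild type against enhanced, drawing the diagonal and both zero lines. A correlation alone could hide the exceptions.

My categories will be retained, weakened, unresolved and reversed. The last requires two-sided confidence intervals on opposite sides of zero, then an independent repeat. I'll check those images for stunted or damaged worms.

Neither explanation is established, so I'll test them. If diluted RNAi gives the wild-type direction in the enhanced strain, I'll favor depth. Failing that, I'll compare gut-only and neuron-only knockdown.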